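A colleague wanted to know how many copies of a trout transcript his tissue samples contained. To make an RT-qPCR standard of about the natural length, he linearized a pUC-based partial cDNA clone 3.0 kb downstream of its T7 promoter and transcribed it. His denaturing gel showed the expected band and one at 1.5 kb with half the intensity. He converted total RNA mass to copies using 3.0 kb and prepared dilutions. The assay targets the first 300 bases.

Remake the standard from a template that ends before the replication origin, and hold the tissue copy numbers until then. A pUC-type origin can stop roughly half of transcribing T7 polymerases. Check whether 1.5 kb downstream of the start falls within it. If so, longer digestion should not help.

The fainter band matters because stain follows mass. Divide each intensity by its length: S = 1/1.5 for the short RNA and F = 2/3.0 for the long one. The stopped fraction is S/(S + F) = 0.5. Both RNAs would carry the assay target, and their mean length is 2.25 kb. The standard would thus contain a third more copies than assigned, making the tissue estimates 25% too low if both reverse-transcribe equally well.

To keep the 3.0 kb length, add enough cDNA to push the origin's near edge beyond that distance, and cut before it. Confirm a single T7 promoter. Band size alone does not prove the cause, so check DNase-treated RNA for one band on a denaturing gel before rebuilding the curve.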